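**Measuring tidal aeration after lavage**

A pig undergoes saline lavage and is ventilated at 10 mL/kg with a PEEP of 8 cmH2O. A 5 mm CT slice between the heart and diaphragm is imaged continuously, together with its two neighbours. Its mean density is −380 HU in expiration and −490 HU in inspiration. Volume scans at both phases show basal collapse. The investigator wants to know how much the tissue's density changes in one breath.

Simple subtraction gives −110 HU, but compares different tissue, because the lung slides caudally as it fills. Basal collapse might suggest that the incoming tissue is better aerated. However, only the nearest few millimetres matter, and at this level porcine lung grows denser towards the hila by around 3 HU/mm. Motion therefore conceals some of the fall, typically an estimated 5–15 HU.

To allow for this, exclude large vessels and bronchi consistently. Regress the three slices' inspiratory mean densities on position to obtain g, positive when density increases cranially. Deformably register the expiratory volume to the inspiratory one, inspect the alignment, and take the slice's mean caudal displacement as d. Then calculate:

Tissue change = observed change − g × d.

If g is 3 HU/mm and d is 5 mm, the estimate is −125 HU. Examine ventral, middle and dorsal bands separately, since the middle third moves most after lavage.

Laboratories have had mixed findings, and the correction lacks direct validation. Measure your own gradient, and test the adjustment by comparing tracked-tissue with fixed-plane changes in the volume scans.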